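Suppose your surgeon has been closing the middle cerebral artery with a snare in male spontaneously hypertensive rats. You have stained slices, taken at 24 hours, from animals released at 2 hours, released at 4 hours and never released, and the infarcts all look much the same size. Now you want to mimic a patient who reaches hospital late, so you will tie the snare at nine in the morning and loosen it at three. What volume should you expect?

Plan for about one and a half times your own permanent volume. Most of you wanted to extend the flat line, because leaving an artery shut sounds like the worst you could do. But that line tells you only that reflow has stopped rescuing tissue. Reflow can begin doing harm hours afterward, and the early groups give no warning. Blood may leak through a damaged barrier, although that explanation is unproven.

So run a permanent group beside the 6-hour group, and judge any drug against vehicle animals also released at 6 hours. Watch the artery refill, match anesthesia and feeding, and check glucose before release. Collect every brain 24 hours after tying the snare. For each slice, subtract surviving ipsilateral area from contralateral hemisphere area, multiply by thickness, and add up the slices. Report swelling separately, and expect the excess to survive this correction.

The evidence is thin, laboratories disagree, and some of the excess may be residual edema, so test the prediction in a pilot and claim nothing yet about lasting tissue loss.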